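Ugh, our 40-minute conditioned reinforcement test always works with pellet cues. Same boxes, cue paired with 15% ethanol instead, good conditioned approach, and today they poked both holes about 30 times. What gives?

My best bet is that one session was too few. Pellet cues commonly work in one, but an ethanol cue preference may appear only later, possibly because rats are still exploring or learning which hole works. This may not hold in every lab, so check by repeating the test for three more days with the same hole assignments. Look for active pokes to exceed inactive pokes in each session, since a preference can emerge and then fade.

First, split today's data into 10-minute bins. A late preference favors simply retesting, whereas an early one that fades suggests extinction, calling for two or three reconditioning sessions and a 20-minute test.

Also check whether that good approach was to the cue or the port, since the preference may be confined to sign-trackers. With ethanol, sign-tracking can take several weeks to emerge, so extend conditioning if retesting stays flat. Before tomorrow, poke each active hole by hand to confirm that it delivers the right cue.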